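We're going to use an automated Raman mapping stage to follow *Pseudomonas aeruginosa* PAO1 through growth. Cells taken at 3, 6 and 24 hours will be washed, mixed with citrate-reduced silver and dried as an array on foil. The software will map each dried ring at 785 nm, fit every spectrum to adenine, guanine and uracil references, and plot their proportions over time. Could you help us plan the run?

A quick fit could report a dramatic nucleobase shift at 6 hours that really belongs to pyocyanin. That pigment dominates washed, dried PAO1 at 6 hours and is insignificant at 3 and 24, even though the oldest broth is blue-green. Software offered only nucleobases will force it into the wrong components, and mapping more points won't correct that.

Record a pyocyanin standard on your own colloid and add it to the references. Adjust every harvest to optical density 0.3, so that changing cell numbers don't alter the pattern, and wash three times in water.

Reserve array positions for blank colloid and for each harvest's final wash. Pass that wash through a 0.22 µm filter, combine 60 µL with 80 µL of colloid and dry it with the rest. If it shows pyocyanin, wash the cells further and remeasure. Otherwise, label the pigment signal as cell-associated, without reading it as intracellular content.

Repeat the series on three days with the same harvest times. Accept assignments when the whole pattern matches your standards, and plot pyocyanin as its own component.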